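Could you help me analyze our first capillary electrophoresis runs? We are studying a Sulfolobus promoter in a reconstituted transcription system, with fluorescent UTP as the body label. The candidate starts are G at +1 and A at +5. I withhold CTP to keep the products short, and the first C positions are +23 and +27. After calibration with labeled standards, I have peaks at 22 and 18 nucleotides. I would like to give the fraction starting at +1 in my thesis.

Simply integrating the peaks could credit +1 with RNA that began at +5. Withholding CTP makes an imperfect barrier, and a +5 transcript halted at +27 is also 22 nucleotides long. Until you identify its 5′ end, that peak supplies only a maximum.

First, repeat your reaction with a trace of γ-32P ATP, keeping everything else the same, including the fluorescent UTP. This marks transcripts initiated at +5. Leave out any phosphatase cleanup, and use an inactive-polymerase sample to check for label transfer by kinases. Phosphorimage a sequencing gel and divide the 22-mer signal by the 18-mer signal to obtain r. You must measure this, because there is no dependable standard leak rate.

Next, divide your 18-mer fluorescence area by its uridine count to obtain S. Calculate D = S(1 + r) and U = (22-mer area − rSn)/m, where n and m count uridines in the read-through and +1 RNAs. Report U/(U + D), assuming similar fluorescence per uridine, similar turnover and little leakage past +27.

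Finally, try purer nucleotides or a shorter incubation. A declining 22-mer share would also point to read-through.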